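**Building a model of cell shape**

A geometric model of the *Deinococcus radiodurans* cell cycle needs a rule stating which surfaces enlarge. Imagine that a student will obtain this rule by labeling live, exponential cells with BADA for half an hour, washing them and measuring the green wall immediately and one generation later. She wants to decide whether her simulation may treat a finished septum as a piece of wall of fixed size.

The simulation should let that wall expand. BADA given this way labels the outer wall but can leave septa dark, and both labeled and dark wall enlarge over the following cycle. A model fitted to green alone could wrongly assign all growth to the outer wall. The essential addition is Nile Red, a membrane stain that reveals the missing septa.

1. Agitate the cells at 30 °C in TGY2x containing 31 µM BADA. After 15 minutes, add 15 µM Nile Red. Continue for 15 minutes and rinse in medium.
2. Image a sample straight away. Examine each channel by itself, as the red has poorer signal-to-noise. Red gives the position of a septum without reporting wall synthesis.
3. Incubate the remaining culture for one cycle, roughly 130 minutes, and image a fresh sample. Following the same cells with two lasers can arrest their growth.
4. In both samples, select newly separated pairs, which are elliptical and have neither a notch at the junction nor new septa. Starting pairs must have completely green outlines and red-only septa.
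5. Fit ellipses to the membranes and compare green and red-only lengths between the samples, leaving out septa built during the chase.

An increase in red-only length means that septal wall has expanded, although it may have done so before or after becoming outer wall. The model's timing therefore cannot be taken from this measurement. The mapping procedure is serviceable, but has not been shown to outperform others.

Why the septa stay dark is unsettled. BADA is bulky and may reach them poorly. Alternatively, it may get there and be poorly incorporated or retained. The choice between these explanations does not alter the procedure, since Nile Red shows the septa in either case. Collect both channels, and give the model growth terms for both outer and septum-derived wall.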